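A yeast membrane assay is meant to tell you how active the cell's proton pump is. Store the membranes frozen, though, even with glycerol, and activity falls. You end up blaming the yeast for what the freezer did.

Now take pig gut contents, measured to see whether cereal fibre thickens them. Freeze and thaw them, and the thickening can disappear, probably because the fibre clumps. In both cases, cold keeps the material and loses the property.

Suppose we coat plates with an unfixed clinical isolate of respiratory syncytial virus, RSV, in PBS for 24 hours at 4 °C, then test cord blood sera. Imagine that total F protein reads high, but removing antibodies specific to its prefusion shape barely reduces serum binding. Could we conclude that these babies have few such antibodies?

We would be trusting chilled material to behave like fresh, when its least robust feature may have gone. Prefusion shape is our pumping or thickening. If little remains, removing the antibodies that recognise it changes little, however plentiful they are. So we couldn't conclude that.

Many RSV isolates are less stable at four degrees than at twenty. We don't know why, but a sensitive one loses much of its prefusion signal within a day, with total F unaffected. Repeat with a one- to two-hour coat at 20 °C, use the plate immediately, and confirm with a prefusion-specific antibody such as AM22 that the target is there.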